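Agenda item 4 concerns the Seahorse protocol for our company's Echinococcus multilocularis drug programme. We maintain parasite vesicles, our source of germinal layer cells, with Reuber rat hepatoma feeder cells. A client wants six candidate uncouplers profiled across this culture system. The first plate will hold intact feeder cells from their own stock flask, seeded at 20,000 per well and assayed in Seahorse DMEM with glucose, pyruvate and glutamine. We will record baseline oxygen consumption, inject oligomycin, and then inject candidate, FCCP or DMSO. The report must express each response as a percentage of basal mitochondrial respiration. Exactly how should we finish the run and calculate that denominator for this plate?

The cells on this plate go from their own stock flask into the wells without ever meeting a vesicle. That matters because parasite mitochondria can pass electrons through rhodoquinone to fumarate, which an oxygen sensor would miss. With no parasite material to carry over, though, I am dealing with an ordinary mammalian respiratory chain that should respond to the ordinary inhibitors.

After seeding, the cells are washed into assay medium, and some may be lost. Since each well is compared with its own baseline, that loss cancels. Twenty thousand hepatoma cells is a reasonable load for a 96-well plate, and glucose, pyruvate and glutamine should support uncoupled respiration. The baseline does include oxygen consumed outside the respiratory chain, which cell-free background wells cannot remove, so I need a measured floor in every well.

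Oligomycin cannot supply that floor, because the remaining proton leak is mitochondrial respiration and belongs in the denominator. Next comes candidate, FCCP or DMSO. A candidate might inhibit respiration at high dose, but that would be a real response, and the baseline is already recorded. Could an uncoupler keep oxygen consumption going after the chain is blocked? Carrying protons cannot restore electron flow through inhibited complexes I and III. Redox cycling could consume oxygen, but nothing here suggests it, and the DMSO wells already provide a comparison. The third port is free, so the usual finish fits.

I'll finish with rotenone plus antimycin A, 0.5 µM each final, and take three readings. Each well's denominator is its last baseline oxygen consumption rate before oligomycin minus its mean rate after these inhibitors. I'll subtract that same floor from the rate after candidate, FCCP or DMSO, divide by the denominator and multiply by 100. I'm confident this standard calculation suits this plate.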